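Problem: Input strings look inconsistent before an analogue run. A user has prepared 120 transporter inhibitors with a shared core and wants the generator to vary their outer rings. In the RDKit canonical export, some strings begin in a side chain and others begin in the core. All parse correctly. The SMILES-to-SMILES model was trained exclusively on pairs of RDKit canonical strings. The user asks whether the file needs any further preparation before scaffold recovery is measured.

Submit the file as it is. Moving the core to the front helps when a model was trained on randomised, aligned pairs, because such models appear to copy the opening and edit what follows. This model saw only canonical SMILES, so reordered strings would be unfamiliar and could lower recovery. Different starting points are normal in canonical output. Generate as usual, extract Bemis–Murcko scaffolds, and average the fraction of known scaffolds that each input recovers, leaving out its own.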